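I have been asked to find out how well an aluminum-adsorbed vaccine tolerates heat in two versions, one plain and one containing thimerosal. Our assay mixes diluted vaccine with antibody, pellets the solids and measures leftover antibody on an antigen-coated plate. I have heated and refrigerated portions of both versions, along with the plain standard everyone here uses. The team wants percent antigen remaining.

I should read each heated portion against its own refrigerated version, preservative included, diluted identically in the same run. Thimerosal stays dissolved and reaches the plate, where it can depress the top signal and alter the slope, possibly by harming the coating or antibody. Since weak signal means more antigen, our plain standard could flatter the preserved vaccine. I will fit a four-parameter logistic to each refrigerated control and lock its plateaus and slope for that version alone. The curve midpoints then give percent remaining as 100 × control EC50/heated EC50.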